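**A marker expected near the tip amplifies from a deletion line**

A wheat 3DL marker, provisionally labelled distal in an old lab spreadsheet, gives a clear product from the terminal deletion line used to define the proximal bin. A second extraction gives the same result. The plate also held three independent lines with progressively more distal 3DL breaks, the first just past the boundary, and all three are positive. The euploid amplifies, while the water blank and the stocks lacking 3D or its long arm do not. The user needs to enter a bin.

**Diagnosis:** All three less deleted lines carry the marker, including the one broken just past the boundary. This is the nested pattern expected of a proximal locus.

An unexpected band deserves suspicion when the boundary line has it and lines retaining more of the arm lack it. That combination suggests that a small distal segment rejoined the broken chromosome and escaped notice under the microscope. A fresh extraction would reproduce such a band, so the repeat alone decides nothing. Here, however, a locus near the tip would have been lost from the other deletion lines, and each of them retains it. The negative controls also show that the product depends on 3DL, which excludes amplification from 3A or 3B.

**Action:** Take the band at face value and enter the marker in the proximal bin. Correct the provisional spreadsheet label, and record the four deletion line scores and the controls beside it. There is no reason to create a rearrangement bin or order more stocks for this assignment.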